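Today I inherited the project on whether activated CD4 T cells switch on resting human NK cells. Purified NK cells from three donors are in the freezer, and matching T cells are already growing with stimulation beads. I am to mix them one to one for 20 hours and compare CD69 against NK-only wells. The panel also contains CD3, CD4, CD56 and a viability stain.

My instinct is to exclude CD3 and CD4, but NK cells can display both after meeting activated T cells. Sometimes a third or more become CD3-positive. I would probably discard the contacted cells and understate activation, although that bias is inferred.

So I will check purity and label the NK cells before mixing, using 5 µM CFSE for 10–15 minutes at room temperature, then quench and wash. In every condition, live CFSE-positive singlets will be my denominator, with CD56 confirmed. Comparing CD69 with and without the exclusions will show what they would have cost.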